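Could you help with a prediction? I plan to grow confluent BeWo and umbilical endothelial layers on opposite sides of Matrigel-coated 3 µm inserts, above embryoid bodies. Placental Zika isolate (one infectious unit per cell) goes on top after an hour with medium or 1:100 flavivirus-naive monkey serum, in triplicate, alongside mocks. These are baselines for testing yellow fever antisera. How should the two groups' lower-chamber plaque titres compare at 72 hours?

In this model the cells form the barrier, since 3 µm pores are far too large to hold back a roughly 50 nm virion. Zika reaches the lower chamber by infecting the layers and being released beneath them, by transcytosis, or through gaps, and it can then multiply in the embryoid bodies. Serum changes this mainly through antibodies that bind the virus, either neutralising it or assisting Fc receptor-mediated uptake and transport. Flavivirus-naive serum lacks those antibodies, and at 1:100 its nonspecific effects should be small, particularly if it is heat-inactivated.

BeWo and endothelial cells are both susceptible, so infection could injure the layers and make them leakier by 72 hours. For that to separate your groups, however, the naive serum would have to change the amount of injury. Both receive the same isolate at the same dose for the same time, and there is little reason for 1% nonimmune serum to protect or harm the cells. Any leak would affect how much virus gets through in both groups alike, leaving this comparison intact.

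I would expect infectious virus in both lower chambers at about the same titre, with differences within ordinary replicate and plaque-assay scatter, roughly two- to threefold. The mocks should give no plaques. The naive-serum group then serves as your matched baseline for judging whether yellow fever antisera at the same dilution raise or lower the titre.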